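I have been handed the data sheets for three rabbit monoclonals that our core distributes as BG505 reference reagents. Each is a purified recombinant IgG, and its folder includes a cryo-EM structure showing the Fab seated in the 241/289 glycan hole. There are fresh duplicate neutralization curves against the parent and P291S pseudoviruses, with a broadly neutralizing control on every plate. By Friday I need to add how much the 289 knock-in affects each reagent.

Do I need more mutants? P291S misleads when it is used to locate an unknown response, because it blocks C3/V4 antibodies as well as hole antibodies. For unmapped plasma, I would want separate 241, 289 and 465 knock-ins beside C3/V4 mutants. Here, though, each tube holds one antibody whose structure already fixes its epitope, so there is nothing to misassign.

The ordinary comparison will do. I will check that the control behaves similarly on both viruses, calculate 100 × parent IC50 / mutant IC50, and mark anything below 50% as sensitive.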